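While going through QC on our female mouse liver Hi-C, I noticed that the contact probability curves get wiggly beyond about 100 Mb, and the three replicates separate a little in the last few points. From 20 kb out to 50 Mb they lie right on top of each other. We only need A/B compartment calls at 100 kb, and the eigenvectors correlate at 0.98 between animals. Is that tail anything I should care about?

No, that tail is normal, and you can go ahead with your compartment calls. Mouse chromosomes run from about 60 to 195 Mb, so beyond 100 Mb fewer and fewer chromosomes and locus pairs contribute. The last points rest on sparse contacts between opposite ends of the longest chromosomes, where counting noise and small differences in random ligation easily separate replicates. Overlapping curves out to 50 Mb and eigenvector correlations of 0.98 show that the signal you need is highly reproducible.

For the calls themselves, I would do the following:

- Compute cis eigenvectors per chromosome from balanced 100 kb matrices, with low-coverage bins masked. The defaults in cooltools eigs-cis are a good starting point, and you don't need to trim the distant contacts.
- Orient each eigenvector by GC content or gene density so that positive values mean A, since the sign is otherwise arbitrary.
- Confirm that the first eigenvector follows the checkerboard on each chromosome. Occasionally it captures a broad positional trend, in which case the second or third usually holds the compartments.
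- Merge the three replicates and rebalance for the final track, keeping the individual calls to show reproducibility. Bins that change sign between animals will mostly sit near zero, so label them as ambiguous if you need a strict A/B list.

For the QC figure, plot the curves out to 50 or 100 Mb and state the range in the legend.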